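To correct for cell input, lipid analysts divide the signalling lipid PIP2 by its precursor, PI. But knocking down the enzymes that make PIP2 can also lower PI, for unknown reasons, so a real loss disappears from the ratio.

Gene editors score precision as exact insertions among all edits. In zebrafish, a guide modification that prevents some faulty edits improves that score without detectably adding exact ones. In both cases, the intervention reaches the yardstick.

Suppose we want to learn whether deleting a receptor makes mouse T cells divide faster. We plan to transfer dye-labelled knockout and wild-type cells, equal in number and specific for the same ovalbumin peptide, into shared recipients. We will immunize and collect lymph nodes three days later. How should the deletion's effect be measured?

The tempting yardstick, corresponding to PI or total edits, is the wild-type population. Yet it needs the same antigen-presenting cells as the knockout. If it gets crowded out, its slowing will read as knockout acceleration. This happens beside B cells lacking the receptor HVEM; for these T cells it is a suspicion to test.

Run littermate wild-type:wild-type mixes alongside, in about as many mice, matching reference preparation, markers, ratio, dose and immunization. Score the highly divided fraction within each population. Compare knockout with littermate cells, then compare the reference cells between groups, with confidence intervals. Subtracting the control gap alone leaves both changes entangled, so credit the knockout cells only with their difference from littermate cells.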